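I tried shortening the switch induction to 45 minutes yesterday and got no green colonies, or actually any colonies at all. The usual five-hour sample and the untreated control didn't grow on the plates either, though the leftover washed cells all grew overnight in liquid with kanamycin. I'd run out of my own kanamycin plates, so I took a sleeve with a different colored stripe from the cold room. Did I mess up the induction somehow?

Your induction is very unlikely to be the problem, and the borrowed plates almost certainly are. Even the untreated control failed, while the liquid cultures show that the washed samples contained live, kanamycin-resistant cells.

These are the possibilities, likeliest first:

1. The plates contain another antibiotic. Stripe colors usually identify the drug, so check the lab's code or ask whoever poured them.
2. They are kanamycin plates, but have too much drug or a medium your strain can't use. Fresh LB plates with your usual kanamycin, typically 50 µg/mL, fix either problem.
3. Something went wrong during plating, such as a hot spreader or a dilution error. Suspect this only if the plates check out.

To confirm, streak an overnight culture on a borrowed plate and a known kanamycin plate. Growth only on the known plate settles it. If both grow, recheck your dilutions and plate several next time, using glass beads or a cooled spreader.

Pour fresh plates today, adding kanamycin once the agar has cooled to about 55°C, then repeat the 45-minute, five-hour and untreated samples. You can also plate dilutions of the overnight cultures for a preview if your switch is permanent, though regrowth may have shifted the green fraction. Yesterday's plates say nothing about whether 45 minutes is enough, so it's still worth testing. If your switch is a toggle and only the five-hour sample turns green, retry 45 minutes with five and ten times the inducer, provided growth stays normal, since a brief pulse can need a higher dose than a long one.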